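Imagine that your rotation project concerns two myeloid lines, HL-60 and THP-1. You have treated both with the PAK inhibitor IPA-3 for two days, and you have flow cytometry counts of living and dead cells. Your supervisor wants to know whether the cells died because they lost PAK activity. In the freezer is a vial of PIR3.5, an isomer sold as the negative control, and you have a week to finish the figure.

Now, what does the label on that vial promise? It says that the compound does not inhibit PAK. To subtract its killing as background, you would also need both isomers to have the same side effects. Yet in HL-60, two days at 20 μM can leave nearly all the PIR3.5 cells dead and most of the IPA-3 cells alive. Your subtraction would give negative death! Nobody knows why this happens, and the evidence is narrow, so check it in your own cultures.

Begin, then, by testing the control itself. Each line gets vehicle and each isomer at 5, 10 and 20 μM, at the density and duration you intend to use. If PIR3.5 looks like vehicle, shared redox toxicity becomes less likely, though specificity remains unproven. If it kills, have you shown that IPA-3 acts off-target? You have not, because the two may kill by different routes. Report the toxicity, leave it unsubtracted, and turn to an unrelated PAK inhibitor and genetic depletion.

Then ask how much drug got in. Lines accumulate different amounts, and sparse cultures can take up more per cell, so hold density constant. Conveniently, IPA-3 makes cells fluoresce. After an hour, run them unstained with 405 nm excitation and 450 nm emission. Subtract the untreated mean from the treated mean and divide by diameter cubed to get relative concentration. For viability, choose propidium iodide, which leaves that channel free.

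Was the kinase inhibited? Lyse at two hours, since dying cells later lose PAK. Probe phospho-PAK2 Ser141 and phospho-cofilin Ser3 against their totals, and don't count on phospho-stathmin Ser16. Phosphorylation should fall across the doses that kill, with midpoints from about 5 to beyond 20 μM.

Even that agreement is circumstantial. You need an independent intervention that lowers activity equally and also kills. If you choose knockdown, measure phospho-PAK, because removing most of the protein can spare most of the active form.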